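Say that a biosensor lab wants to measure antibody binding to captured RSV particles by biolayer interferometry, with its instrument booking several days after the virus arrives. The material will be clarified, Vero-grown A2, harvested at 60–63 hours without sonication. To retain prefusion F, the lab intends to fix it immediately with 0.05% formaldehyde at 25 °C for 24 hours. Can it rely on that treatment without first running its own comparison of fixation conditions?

Yes. This is the material and the recipe for which fixation is known to slow prefusion loss, and the choice of instrument does not alter what happens in the tube.

The reasoning starts with the signal. At saturation, a prefusion-specific antibody gives a response roughly proportional to the accessible prefusion F on the sensor:

Response ∝ T × p × r.

Here T is total F captured, p is its prefusion share at harvest, and r is the fraction of that share remaining at measurement.

Matching sensors with motavizumab controls only T. It says nothing about p or r, so a well-loaded sensor can still lack the target.

The harvest sets p. Stocks can start with little prefusion F, especially after sonication, and even gentle handling does not guarantee a rich one. Subsequent treatment and storage set r. For unfixed virus at 4 °C, r drops sharply within a day and approaches zero by day three. Leaving the virus untreated until the booking would therefore remove most of the response, while prompt fixation keeps r higher for longer.

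The procedure follows from those terms.

1. Protect p by keeping the planned harvest time, scraping and clarifying cold, and omitting sonication.
2. Protect r by fixing that day at 25 °C for 24 hours. Use 0.05% actual formaldehyde, which is about a 1:740 dilution of 37% formalin, and record it that way. Too little allows continued decay, while too much can nearly abolish total F binding as well.
3. Dialyze into 550 mM sodium chloride and keep aliquots at −80 °C.
4. Confirm inactivation separately before the material leaves containment.
5. On the day, bring the particles into running buffer and load the sensors equally, with AM22 and motavizumab as the prefusion and total F controls.

The lab should keep its booking and fix the virus on arrival as planned.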